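Digesting the milk protein lactoferrin with pepsin is meant to yield antibacterial fragments for screening. Stopping the enzyme with heat can greatly weaken the digest, probably by unfolding or clumping active components, and every replicate shares the loss.

Mosquitoes given artificial blood meals normally show a rise in transcripts from their resident bacterium, Wolbachia. With heat-treated plasma, that rise disappears, although the insects still feed. In both cases, a customary temperature step spares the material but removes an activity.

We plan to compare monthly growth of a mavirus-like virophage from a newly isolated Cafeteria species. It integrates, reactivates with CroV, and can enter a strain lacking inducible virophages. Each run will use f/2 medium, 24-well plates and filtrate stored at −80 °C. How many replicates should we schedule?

Here too, all replicates inherit one treatment that could silence whatever is fragile.

- The digest and plasma correspond to the filtrate.
- Heating corresponds to freezing.
- The missing responses correspond to infectivity, so growth could be underestimated however many wells agree.

Free mavirus-like particles reportedly lose infectivity when frozen. For this relative that is a suspicion, so compare dilutions of fresh and thawed filtrate before settling replication.

Simply omitting the treatment won't supply months of inoculum. Instead, let CroV-free virophage integrate into the recipient strain for a week, then clone and cryopreserve carriers. Before each run, thaw cells, induce with CroV, and amplify once in unmodified host at no more than 0.01 virophage per cell, with CroV at 0.1. Schedule the run within two weeks of refrigerating that harvest.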